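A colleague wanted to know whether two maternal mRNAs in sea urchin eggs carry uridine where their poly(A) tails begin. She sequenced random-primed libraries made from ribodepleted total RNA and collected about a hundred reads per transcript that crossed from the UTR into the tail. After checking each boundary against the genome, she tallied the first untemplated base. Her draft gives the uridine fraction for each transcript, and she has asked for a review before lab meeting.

Keep the analysis and present the fractions as calculated. For each transcript, divide the reads with uridine at the first tail position by all reads covering that position, and show both counts with a binomial confidence interval.

Uridine at this position deserves suspicion when it comes from ligating an adapter to the RNA's 3′ end and amplifying between that adapter and a gene-specific primer. Such amplicons can show uridine about as often as adenosine where other preparations find little, so they need confirmation from independently made libraries. Her libraries were randomly primed from ribodepleted RNA, and the molecules never passed through that anchored amplification. These are the very data one would collect to check an amplicon result, and she has no need to add another method on that account.

Her genome check deals with leftover UTR bases, and a hundred reads easily separate a common base from a rare one. The slide should say that the measurement concerns the start of the tail, since these fragments do not reliably reach its far end.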